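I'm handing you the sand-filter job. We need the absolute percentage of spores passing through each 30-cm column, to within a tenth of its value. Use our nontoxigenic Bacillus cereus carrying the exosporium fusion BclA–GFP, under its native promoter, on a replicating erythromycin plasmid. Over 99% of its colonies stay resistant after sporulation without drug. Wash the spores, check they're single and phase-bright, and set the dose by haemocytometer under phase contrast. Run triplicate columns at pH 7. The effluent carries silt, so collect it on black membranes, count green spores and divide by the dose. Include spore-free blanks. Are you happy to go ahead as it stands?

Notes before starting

The result is green objects on a membrane divided by phase-bright objects in a chamber. Those are different ways of recognising a spore, so anything that makes a real spore uncountable on the membrane will look like removal by the sand. I only have a tenth of the value to spend on all errors together.

Plasmid loss is my first thought, since sporulation happens without erythromycin. But over 99% of colonies remain resistant, which leaves little room for plasmid-free lineages. GFP itself should be comfortable at pH 7, and clean water gives the spores little reason to germinate. Clumping in the dose is already checked, and the blanks will show whether silt passes for spores.

I'm less easy about the label reaching every spore and staying visible. BclA is made in the mother cell and assembled onto the outside of the exosporium. A resistant colony tells me that the spore inherited the plasmid, but says nothing about how much fluorescent protein was deposited on it. Copy number and assembly can vary between mother cells, and washing can strip some exosporia. Those spores would still be single, phase-bright and resistant. Then the effluent silt lands on the same membrane and can bury the dimmer ones. If only 80% are countable, a true passage of 10% reads as 8%, twice the allowed error. All three columns would agree, and the blanks would be clean.

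I'll add one calibration before committing the columns. I'll spike a haemocytometer-counted portion of the same washed batch into spore-free column effluent, filter it at the real silt load, and count enough green spores, around a thousand, to pin down recovery. If recovery is nearly complete, I'll run as written with that small correction. If it is well short, I'll fix the labelling or silt loading first, because poorly coated spores may also stick to sand differently. The shortfall may prove small, but I can't promise this accuracy without measuring it.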